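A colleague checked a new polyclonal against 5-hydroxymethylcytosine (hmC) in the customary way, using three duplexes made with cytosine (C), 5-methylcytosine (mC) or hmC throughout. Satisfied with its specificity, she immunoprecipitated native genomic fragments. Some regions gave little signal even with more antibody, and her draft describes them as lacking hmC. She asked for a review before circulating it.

Enrichment data arise when an antibody holds some fragments through the washes, so they reflect both the amount of a mark and how well it is recognized. In a native CpG, hmC faces C, mC or another hmC. A polyclonal can bind the latter two pairings well and the first barely at all, even at high concentration. Her empty regions could therefore contain hmC/C.

Her controls cannot reveal this, because each has the same cytosine on both strands. In particular, failure to bind mC/mC does not stop mC from promoting recognition of an opposite hmC. The evidence for such bias is narrow, covering one polyclonal and short synthetic probes, so she should measure it for her lot in a relevant sequence context.

1. Prepare labelled single-CpG duplexes that differ only in carrying hmC/C, hmC/mC, hmC/hmC, mC/mC or C/C. Use excess unlabelled strand so that no free labelled strand passes for bound duplex.
2. Add a single-stranded hmC control, which distinguishes an inactive antibody from one that cannot bind duplexes.
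3. Combine about 0.75 nM probe, a few micromolar nonspecific competitor duplex, and antibody at 1:100 and 1:200. After a night at 4°C, separate on a cold native gel.
4. Extend the titration and plot fraction bound, shifted/(shifted + free).
5. Compare hmC/mC with hmC/C. This is the decisive test, since their hmC content is equal. A gap without appreciable mC/mC binding shows dependence on the opposite strand.

Her claim concerns hmC in any pairing, so the most useful repair is to repeat the immunoprecipitation on fully denatured DNA beside an IgG control. This sacrifices pairing information but removes the partner's influence. Until then, the draft should say only that these regions were poorly recovered from native DNA by this antibody.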